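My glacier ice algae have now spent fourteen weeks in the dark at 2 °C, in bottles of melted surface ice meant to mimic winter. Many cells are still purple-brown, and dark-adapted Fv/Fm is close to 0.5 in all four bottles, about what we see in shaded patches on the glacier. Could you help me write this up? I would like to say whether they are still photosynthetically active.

Such readings come from whatever photosystem II still fluoresces, which can give a field-like ratio even after electron transport becomes undetectable. Before writing, run a rapid light curve on dark-adapted samples, using nine 20-second steps up to about 3,500 µmol photons m⁻² s⁻¹. At each irradiance E, calculate relative transport as 0.5 × E × (Fm′ − F)/Fm′, where F is fluorescence under that light and Fm′ is its pulse-induced maximum. Call the algae active only if transport is measurable, though its absence does not prove death. Without the curve, report only that variable fluorescence persists.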